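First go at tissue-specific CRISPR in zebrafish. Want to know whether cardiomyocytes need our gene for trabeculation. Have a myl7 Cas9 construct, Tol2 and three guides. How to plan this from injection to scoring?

I'd use injected fish as a pilot and base the answer on stable lines, because mosaic F0 hearts can hide a phenotype.

- Test each guide with Cas9 protein, sequence at 2 dpf, and keep the best two, ideally above 70% editing. Check these embryos' hearts later for a preview.
- Clone the guides under U6 promoters into your construct, since injected guides won't last. Include a fluorescent marker and make a control with nontargeting guides.
- Inject 1 nl containing about 25 pg each of plasmid and Tol2 mRNA into the cell at the one-cell stage, using a myocardial membrane reporter line of another color.
- Raise 50 to 100 with broad cardiac fluorescence, outcross at three months, and keep two or three independent founders.
- Confirm editing in sorted F1 cardiomyocytes, since other cells dilute the signal in whole hearts.
- At 3 and 5 dpf, stop hearts with tricaine and take confocal stacks. Blindly count trabeculae at matched ventricular planes in 15 to 20 larvae per group across three clutches.

Record heart rate, contraction and edema first, because poor flow itself blocks trabeculation. The ErbB2 inhibitor AG1478, at about 5 µM from 2 dpf, makes a useful positive control.

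If editing is weak, normal hearts tell you little, so try a germline mutant with myl7-driven rescue.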